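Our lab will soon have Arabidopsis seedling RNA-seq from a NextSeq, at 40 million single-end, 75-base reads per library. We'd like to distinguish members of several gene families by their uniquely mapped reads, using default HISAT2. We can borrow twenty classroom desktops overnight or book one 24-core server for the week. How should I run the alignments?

It matters whether those desktops would each get a fragment of a library. Programs that pick up information as they go cannot use what another copy has picked up, so fragments needn't add up to the whole.

HISAT2 picks up splice junctions, and these probably expose additional places where a read fits. On a desktop holding a twentieth of the reads, a match to a second family member might go unseen, making the genes seem easier to distinguish than they are.

With human reads, fragmenting the job does make some multimappers look unique. Your plants and shorter reads would need their own check, so the simplest course is one multithreaded process per library on the server. If you do divide libraries, divide them all alike, and first run one both whole and divided. Look past alignment rate to unique reads and secondary alignments, and stay with whole libraries if your gene families' counts shift.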